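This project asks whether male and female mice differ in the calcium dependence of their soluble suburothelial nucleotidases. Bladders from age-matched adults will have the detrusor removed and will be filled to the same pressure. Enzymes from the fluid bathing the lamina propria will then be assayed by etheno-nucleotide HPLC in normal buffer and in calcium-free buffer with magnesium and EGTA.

There will be two primary outcomes: loss of supplied ATP and loss of supplied ADP, measured in separate tubes. With these enzymes, the EGTA buffer accelerates the first and slows the second, while AMP production from ATP stays near normal. A single score from an ATP reaction could therefore miss a sex difference at the ADP step.

For each sex, three pools will be collected in normal Krebs and split four ways. Portions will be concentrated and washed identically into either normal buffer or calcium-free buffer with 1.2 mM Mg²⁺ and 5 mM EGTA, both at pH 7.4. Each buffer will be tested with 2 µM etheno-ATP and, separately, 2 µM etheno-ADP at 37°C, with samples at 0, 10 and 60 minutes. Pools whose controls hardly use ADP will be concentrated further.

Laboratories have not all found the same responses, so we will first establish their directions in each sex. We will then test the sex-by-buffer interaction once per substrate, with the pool as the experimental unit.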